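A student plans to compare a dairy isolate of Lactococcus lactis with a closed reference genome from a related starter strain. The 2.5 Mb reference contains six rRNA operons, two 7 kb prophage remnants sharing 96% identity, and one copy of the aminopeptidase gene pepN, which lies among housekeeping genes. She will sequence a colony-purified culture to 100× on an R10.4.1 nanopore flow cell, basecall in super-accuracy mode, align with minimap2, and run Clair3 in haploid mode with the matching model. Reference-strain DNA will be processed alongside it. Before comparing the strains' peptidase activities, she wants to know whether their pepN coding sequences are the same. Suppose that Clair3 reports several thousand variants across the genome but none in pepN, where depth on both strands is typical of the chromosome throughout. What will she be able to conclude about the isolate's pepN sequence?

An absence of variant calls is informative only for the kinds of change that the analysis can detect. Here, 100× coverage with accurate nanopore reads and a matching Clair3 model should reveal nearly all substitutions and short insertions or deletions. The thousands of calls elsewhere show that the caller is working, colony purification makes a mixture unlikely, and the reference DNA helps expose systematic errors.

Could reads have been placed incorrectly? That is a reasonable worry for the rRNA operons and similar prophage remnants, but pepN is a single-copy gene outside those repeats. Could the gene be missing or poorly sampled? Typical depth on both strands throughout rules out a coverage gap and argues strongly against a substantial deletion or duplication.

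Now consider what would happen if an insertion sequence, a mobile element roughly a kilobase long, had landed inside pepN. Such elements are common in dairy lactococci. Every reference base of the gene would still be present in the isolate, so depth measured along the reference could look entirely normal. Minimap2 would represent the extra DNA as a large insertion or split the alignments at that point. Clair3 is designed for small variants and could report nothing. The reference control would not help, because it lacks the insertion. Thus an interrupted gene could give exactly the result described. This is unlikely for any one gene, but it would matter greatly when interpreting peptidase activity.

Her existing reads can settle the matter, because pepN is only about 2.5 kb long and many should span it completely. An insertion would appear as extra sequence or clipped alignments at the same position in nearly all of them.

From the calls and depth alone, she can conclude with high confidence that pepN has no substitutions or small indels. Before calling the coding sequences identical, she should view the alignments and confirm that reads run continuously through the gene and into both flanks without a shared insertion or breakpoint.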